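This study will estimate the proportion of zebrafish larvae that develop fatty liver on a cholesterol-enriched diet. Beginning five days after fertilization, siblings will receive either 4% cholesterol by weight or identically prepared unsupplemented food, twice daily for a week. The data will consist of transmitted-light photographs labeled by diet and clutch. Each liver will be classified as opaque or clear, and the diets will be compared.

The primary endpoint will be opacity after 48 hours in clean, food-free water, applied equally to both diets. This interval is specified because affected livers darken progressively after feeding stops. Scoring immediately, or after just one day, would be expected to overlook a quarter to a third of responders.

Anesthetized larvae will be photographed at constant illumination, exposure and white balance. For each diet and clutch, we will report the opaque fraction and the ratio of mean liver gray value to mean adjacent muscle gray value, which falls as the liver darkens.

Because support for the interval is modest and strains vary, a subset housed in individual wells will be imaged at 0, 24 and 48 hours to verify when the diets separate best. We will not extend the fast, since further benefit is unestablished and starvation can produce steatosis. Attribution to diet will require clear fasted controls and Oil Red O confirmation in a sample.

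The outcome will be termed fasting-associated steatosis after 48 hours, with no inference about lipid identity, inflammation or fibrosis.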